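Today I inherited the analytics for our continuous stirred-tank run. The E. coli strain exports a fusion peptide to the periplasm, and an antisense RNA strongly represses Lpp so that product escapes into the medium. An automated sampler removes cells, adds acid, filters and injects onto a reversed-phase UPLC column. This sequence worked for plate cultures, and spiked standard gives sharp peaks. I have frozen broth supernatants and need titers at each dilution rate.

Strong Lpp repression in a stirred tank is what catches my eye. Such cells shed outer membrane vesicles, which probably enclose peptide and resist acid, so the UPLC could miss nearly everything. Neither free spikes nor plate cultures test that extraction. I will heat untreated supernatant in SDS sample buffer, run dilutions on a Tricine gel beside purified standards, and stain with Coomassie. Within the linear range, micrograms in the intact band divided by microliters of original supernatant gives g/L. I will trust the UPLC only once it matches the gel on early, middle and late reactor samples.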